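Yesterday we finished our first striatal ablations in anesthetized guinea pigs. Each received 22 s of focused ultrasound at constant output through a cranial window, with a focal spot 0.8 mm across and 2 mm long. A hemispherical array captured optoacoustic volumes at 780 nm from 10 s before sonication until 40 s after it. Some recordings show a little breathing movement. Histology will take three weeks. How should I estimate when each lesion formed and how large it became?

The event to find is a downturn in the focal signal before the 22 s are over. You might expect coagulation to steepen the rise toward a peak at switch-off. In brain at this wavelength, however, it increases scattering and probably reduces the light inside the lesion. The dead core can end up with less gain than the living rim, so an intensity threshold may miss it.

Prepare the data by computing (S − B)/B, with S the voxel signal and B its median over the first 10 s. Reject voxels that head downward right from switch-on, since limited-view artifacts are the likely cause. Take care to keep the ones that peak and then drop.

Group the remainder by r = √(x² + y² + (z/2.5)²), measured from the focus with z along the beam. The 2.5 is your focal length-to-width ratio. Try shells of 0.25 mm, widening toward 0.5 mm if their averages are noisy. Where the innermost average turns over, note the probable onset, bearing in mind that this timing lacks independent validation.

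Now set aside the 40 s of cooling, when even undamaged tissue loses signal, and fit A(1 − exp(−t/τ)) to the sonication frames. Call a shell lesioned only if it clearly rose, the rise broke off, and R² falls under a starting value of 0.95. For recordings disturbed by breathing, ask instead whether the minimum time derivative is below −5% per second, a tentative figure.

The boundary lies in the outermost qualifying shell. Its inner and outer radii give low and high estimates through V = (4/3)π × 2.5 × r³. Treat these as coarse, especially near vessels or at depths approaching 1–2 cm.

Other teams have not consistently seen this pattern. Check now that an unsonicated region stays level, and calibrate both thresholds when your sections arrive.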